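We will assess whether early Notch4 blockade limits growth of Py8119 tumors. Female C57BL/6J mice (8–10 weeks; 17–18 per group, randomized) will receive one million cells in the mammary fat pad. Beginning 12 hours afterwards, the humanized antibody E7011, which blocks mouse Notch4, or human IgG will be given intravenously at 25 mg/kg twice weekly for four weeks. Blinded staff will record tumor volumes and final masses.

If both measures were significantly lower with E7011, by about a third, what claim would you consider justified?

The design suits the question. Py8119 cells are syngeneic to C57BL/6 mice, so the tumors grow in an appropriate tissue with an intact immune system. Randomization and blinding guard against allocation and measurement bias, and 17–18 mice per group is a reasonable number for detecting a difference of about a third. Final mass also confirms the volume result by a method that does not depend on estimating tumor shape.

Immunocompetent mice can recognize a humanized antibody as foreign, which raises the question of whether that reaction could itself slow growth. To account for the result, it would have to be much stronger with E7011 than with the control, and strong enough to restrain a fast-growing tumor. However, the controls receive human IgG at the same dose, by the same route and on the same schedule, so both groups share the exposure to foreign protein. Any antibodies raised specifically against E7011 would take roughly one to two weeks to develop and would tend to clear or neutralize it, reducing the apparent benefit. A nonspecific reaction is therefore not a credible explanation for the difference.

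The timing defines the scope of the claim. Treatment starts 12 hours after implantation, so the endpoints capture tumor establishment and subsequent growth together. They do not address treatment of established tumors, or identify whether the antibody acts through endothelium, tumor cells or other cells. Neither is needed to answer the question posed.

The justified claim is that early treatment with the Notch4-blocking antibody E7011 limits orthotopic Py8119 tumor growth in female C57BL/6J mice, reducing volume and final mass by about a third relative to human IgG over four weeks. That supports the hypothesis that Notch4 signaling contributes to tumor growth in this model.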